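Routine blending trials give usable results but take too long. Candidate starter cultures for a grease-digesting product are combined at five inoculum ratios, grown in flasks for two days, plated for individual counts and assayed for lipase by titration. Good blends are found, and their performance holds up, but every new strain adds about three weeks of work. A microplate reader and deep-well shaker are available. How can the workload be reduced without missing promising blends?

Switch to a two-stage screen, running everything in deep-well plates with a plate-reader lipase assay and keeping flasks, counts and titration for the best few blends. Dropping counts from the first stage will probably save the most labour, since composition only matters once a blend performs.

Start with three ratios, such as 1:9, 1:1 and 9:1, from precultures adjusted to equal optical density. Grow triplicates for the usual two days in 0.5 to 0.8 mL of your grease-containing medium in 2 mL square wells under breathable seals. Shake at about 300 rpm on a 25 to 50 mm orbit, or 800 to 1,000 rpm on a 3 mm orbit. Put single strains, blanks and a proven blend on every plate, and humidify to limit evaporation.

Spin the plates, sample beneath the fat layer and assay diluted supernatant with p-nitrophenyl palmitate at about pH 8, reading the initial rate at 405 to 410 nm. Shorter esters are easier to dissolve but also detect esterases that do little to grease. If turbidity interferes, 4-methylumbelliferyl oleate is a good alternative with a fluorescence reader. Check whole broth initially too, because some lipases stay cell-bound.

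Before relying on the screen, run 15 to 20 previously tested blends spanning good to poor, and set the cutoff loosely enough to retain every known winner. If rankings disagree, titrate pooled deep-well cultures to see whether growth conditions or the substrate are responsible. Lower the fill volume for the former, or try an olive oil and rhodamine B assay for the latter.

In routine use, advance roughly the top fifth, plus any blend clearly beating its best member, and refine ratios only for those. Ready-made glycerol stock plates of the established partners save further setup. Expect about a week for screening several new strains together, followed by one flask round.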